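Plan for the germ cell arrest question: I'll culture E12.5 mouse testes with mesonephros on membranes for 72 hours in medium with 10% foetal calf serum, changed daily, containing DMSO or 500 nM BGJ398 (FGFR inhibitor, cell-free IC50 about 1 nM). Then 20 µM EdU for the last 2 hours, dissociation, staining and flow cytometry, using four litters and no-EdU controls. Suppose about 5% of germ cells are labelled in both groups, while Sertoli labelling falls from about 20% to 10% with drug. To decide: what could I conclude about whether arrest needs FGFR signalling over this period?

The result would indicate that germ cells can reach mitotic arrest with FGFR signalling inhibited from E12.5 over these 72 hours.

Most germ cells are cycling at E12.5 and normally arrest by about E15.5, so 5% labelling in DMSO means that arrest has largely occurred in culture. If it depended on FGFR signalling, the treated cells should keep cycling and label well above that level.

A negative result would mean little if serum binding or poor penetration kept the drug from working. However, 500 nM is roughly 500 times the cell-free IC50, which leaves considerable room for such losses, and the drug is replaced daily. More directly, Sertoli labelling halves in the same explants, as expected if FGF-driven proliferation is inhibited. Those cells share the cords with the germ cells, so both drug and EdU are reaching the right compartment.

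The conclusion to record is that arrest shows no detectable requirement for FGFR signalling in this window, while Sertoli proliferation partly depends on it. Signalling before E12.5 lies outside this experiment.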